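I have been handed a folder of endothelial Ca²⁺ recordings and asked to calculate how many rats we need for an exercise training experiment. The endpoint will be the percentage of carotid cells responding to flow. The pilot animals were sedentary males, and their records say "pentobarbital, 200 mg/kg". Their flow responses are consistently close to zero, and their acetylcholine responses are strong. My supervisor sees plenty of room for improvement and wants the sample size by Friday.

I could put the pilot mean and variance into a power calculation, but I doubt that baseline. At 2–2.5 dyn/cm², nearly all cells in a healthy rat carotid should respond. Euthanasia with Pentoject can remove almost all of that response, and washing does not restore it. Euthatal spares it, so the generic name in these records tells me too little. The acetylcholine traces do not reassure me either, because flow seems to work through local acetylcholine release, which adding the agonist bypasses.

First I will get the brand, manufacturer, batch and excipients from the facility and verify the chamber's perfusion. Since the brand effect rests on one laboratory's work, I will then compare our product with CO₂ in a few rats, scoring flow alone and 100 nM acetylcholine separately.

If the CO₂ arteries respond normally, the pilot describes drug suppression, and I will estimate the mean and variance afresh from CO₂ animals. We may also need another endpoint, such as response amplitude, because training cannot much increase a percentage already near its ceiling. The sample size has to wait for that check.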